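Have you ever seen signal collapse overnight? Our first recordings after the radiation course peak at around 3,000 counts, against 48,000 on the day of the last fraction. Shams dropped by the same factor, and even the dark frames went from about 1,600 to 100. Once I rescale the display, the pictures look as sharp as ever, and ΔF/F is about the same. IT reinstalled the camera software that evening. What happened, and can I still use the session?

Your session is almost certainly fine. Both signal and dark frames fell by a factor of 16, which is the difference between 16-bit and 12-bit numbers, so the reinstall very likely changed how pixel values are saved. Neither radiation nor a dimmer lamp would scale the dark frames too.

There are two likely versions, which you can distinguish by inspecting raw, unaveraged pixel values in an old file:

1. If the old values are all multiples of 16, the software was padding 12-bit data to fill a 16-bit range and has now stopped. This is my best bet, and you have lost nothing. Divide the old data by 16, or multiply the new data by 16.

2. If the old values fill the integers in between, the camera may have switched from true 16-bit to 12-bit readout. The same rescaling works, but the new session has coarser intensity steps. At 3,000 counts, shot noise usually outweighs that rounding, although very dim regions deserve a look.

Either way, convert copies to floating point and subtract each session's own dark frames before calculating ΔF/F, so the scale factor cancels. Watch for hard-coded numbers in your pipeline, because subtracting the old offset of 1,600 from the new data would badly inflate the responses. Intensity masks and saturation limits also need to match the scale.

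Before the next recording, compare old and new file headers for bit depth, gain, exposure, binning, frame rate and trigger mode, since other defaults may have returned too. Image a stable fluorescent slide, restore the old pixel format, and image it again under identical light. A ratio of 16, with darks back near 1,600, settles it. If the old format is unavailable, keep the new one and record the conversion.

Don't turn up the illumination to recover 48,000 counts. Your ceiling is currently 4,095, so you are already using about three quarters of the range. Once everything matches, export the camera configuration somewhere safe from the next reinstall.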